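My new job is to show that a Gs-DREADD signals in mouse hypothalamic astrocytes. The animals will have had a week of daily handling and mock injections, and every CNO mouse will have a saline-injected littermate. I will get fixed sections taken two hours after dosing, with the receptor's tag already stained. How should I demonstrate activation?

Injection stress comes to mind first, but habituation and matched saline injections take care of it.

What matters more is that fixed tissue shows me only an aftermath. If that aftermath depends on other events too, genuine activity can leave no trace. Yeast two-hybrid screens can miss binding when one partner is quickly degraded, probably leaving too little to support growth. My habitual choice, c-fos, needs new protein made after signalling, so I could wrongly report a dead receptor.

There is a nearby warning. In AgRP neurons, Gs activation can give phosphorylated CREB (pCREB) and days of eating without detectable c-fos, whereas Gq gives c-fos without a detectable pCREB increase. With no known cause, I can only suspect the same of astrocytes. I'll pilot both stains in tagged cells and request reporter-only CNO controls. A receptor-dependent pCREB rise would count as signalling even with flat c-fos, and I would then power the full experiment on pCREB.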